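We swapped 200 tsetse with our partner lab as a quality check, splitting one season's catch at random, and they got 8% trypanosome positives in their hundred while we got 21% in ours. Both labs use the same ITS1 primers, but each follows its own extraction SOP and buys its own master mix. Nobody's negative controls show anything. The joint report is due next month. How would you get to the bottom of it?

I'd suspect extraction first, starting with which body parts each SOP uses. Trypanosome DNA from a blood meal can last about a week in abdomens but probably only a day in heads, which also miss midgut-only infections. Next come poor yield or inhibition hiding their positives, then master mix. Chance is unlikely (p is about 0.01).

1. Compare SOPs and rescore both labs' gels blind today, since faint bands may be called differently. If only you include abdomens, test heads and abdomens separately from spare flies.
2. Exchange coded aliquots of all 29 positives and 20 negatives per lab, and test them in both labs. Results following the extract implicate tissue or extraction, while results following the testing lab implicate PCR, so swap master mixes.
3. Test negatives for a tsetse gene and ITS1, neat and at 1:10. Rescue by dilution means inhibition, while persistently weak fly signal suggests poor extraction.
4. Sequence disputed positives, since clean controls don't exclude nonspecific bands.

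Retest with the better protocol, re-extracting from head plus proboscis where available. If time runs out, report each lab's figures separately with confidence intervals and the tissue used.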